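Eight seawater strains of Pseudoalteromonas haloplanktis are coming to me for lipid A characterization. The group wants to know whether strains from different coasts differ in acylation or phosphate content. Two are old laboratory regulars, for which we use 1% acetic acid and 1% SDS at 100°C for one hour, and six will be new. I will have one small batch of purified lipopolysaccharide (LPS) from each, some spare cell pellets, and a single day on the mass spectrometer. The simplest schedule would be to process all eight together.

That schedule assumes the six newcomers will cleave like the two regulars. Members of a species don't always do so. Burkholderia pseudomallei includes a strain that takes four times the acid and SDS, for four times as long, as others need. I can't say whether a marine organism will spring the same surprise, but I would hate to find out on my only instrument day with all the LPS used.

So the pilot matters most. I'll take a small portion of each newcomer through the normal hour, with one regular in the same heating block. Then I'll run matched loads of heated and unheated material on SDS-PAGE and stain with silver. Loss of the O-antigen ladder, or of the intact band in a rough strain, means I can keep the normal recipe. If the control clears and a newcomer doesn't, that sample needs more. Whether its core sugars or the physical state of the batch might be responsible, my next move is the same.

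That move is 2% acetic acid with 2% SDS at 100°C, withdrawing an aliquot at one, two, three and four hours for the gel. If intact LPS is still there, I'll repeat with 4% of both. Other strong treatments might serve equally well, but I only need one that works.

Escalating commits me to two more checks. From the spare pellet I'll make a fresh preparation, hydrolyze it in 1 M acetic acid at 100°C for 1.5 to 4 hours, and compare spectra. Since a match would miss damage inflicted by both methods, I'll also run a regular strain under normal and escalated conditions. If it sheds phosphate (80 Da), aminoarabinose (131 Da) or acyl chains, I can't attribute those same differences to geography.

I'll book the spectrometer for after the gels, and process each batch at the lowest strength and shortest time that clears it.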